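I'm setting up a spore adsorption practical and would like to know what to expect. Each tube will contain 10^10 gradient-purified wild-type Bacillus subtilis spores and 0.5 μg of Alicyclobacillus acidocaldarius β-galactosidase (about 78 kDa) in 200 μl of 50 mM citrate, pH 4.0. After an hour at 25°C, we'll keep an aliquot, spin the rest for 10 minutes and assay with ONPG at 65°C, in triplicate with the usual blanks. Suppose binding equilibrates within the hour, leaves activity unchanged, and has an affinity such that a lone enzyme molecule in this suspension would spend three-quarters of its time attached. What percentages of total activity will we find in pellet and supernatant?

We know how a lone molecule behaves, so let's first ask whether our molecules will compete for space. Half a microgram at 78 kDa is 6.4 pmol, or about 4 × 10^12 molecules, which gives us roughly 400 per spore. A spore offers roughly 4 square micrometres, and each molecule covers perhaps 40 square nanometres, so we would occupy less than 1% of the surface. Saturation would require usable sites to be limited to around a thousand per spore or fewer, which is unlikely for general adsorption to a protein coat. The single-molecule probability should therefore carry over to the population.

Now we can look at the tube and the spin. Dilute protein can stick to plastic, but we have only a couple of square centimetres of wetted wall against roughly 400 square centimetres of spores, so that loss should be small. Citrate's effect on binding is already included in the stated affinity, and spinning collects the spores without appreciably changing the free enzyme concentration. The pellet will retain some liquid, but even 10 to 20 μl holds only 5 to 10% of the free quarter, adding about one to three percentage points to the pellet.

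At the readout, spores scatter light strongly, which could inflate both pellet and total readings. We avoid that by stopping with carbonate, which also develops the yellow colour, and spinning the spores out before reading at 420 nm. Any enzyme released by the warm assay buffer still counts in the pellet fraction, because we have already separated it.

So we should expect about 75% of the activity in the pellet and 25% in the supernatant, after correcting for the reserved aliquot and the volumes assayed. That corresponds to about 0.375 μg bound and 0.125 μg free per original tube, with unwashed pellets perhaps reading a point or two higher.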